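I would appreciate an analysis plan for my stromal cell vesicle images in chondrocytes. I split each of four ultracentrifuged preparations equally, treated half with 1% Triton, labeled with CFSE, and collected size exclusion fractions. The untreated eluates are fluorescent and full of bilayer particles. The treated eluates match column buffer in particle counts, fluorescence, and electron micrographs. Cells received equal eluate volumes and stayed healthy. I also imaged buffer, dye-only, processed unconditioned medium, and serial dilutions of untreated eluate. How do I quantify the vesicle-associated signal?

You can use the Triton arm as an ordinary negative control. The concern with this design arises when brief treatment leaves vesicles intact, or when protein aggregates take up CFSE and elute alongside them. Such a control can be as bright as the sample despite clean dye-only wells. Your treated eluates match buffer in counts, fluorescence, and microscopy, so the labeled particles have been removed. Proceed with the standard analysis.

1. Confirm that all images share the same acquisition settings, and outline the cells without using the CFSE channel.

2. Set one intensity threshold from the blank wells and apply it throughout. Exclude large autofluorescent debris by the same rule in every condition.

3. Measure the area above threshold per cell. Average fields within wells and then wells within preparations, so that you have four independent values for each condition.

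4. Plot the buffer, dye-only, and unconditioned-medium values alongside the samples. They show the contributions of autofluorescence, dye carryover, and medium particles.

5. Plot signal against dilution to confirm that your working dose lies where less material gives less signal.

6. For each preparation, subtract the treated value from the untreated value. This is your detergent-sensitive signal. Also calculate the percentage remaining as 100 × (treated − dye-only) / (untreated − dye-only).

7. Report the mean of each quantity with a 95% confidence interval. With four preparations, a t-based interval is the mean plus or minus 3.18 times the standard error. Show the individual values too.

A low percentage remaining, together with the bilayers in your untreated eluates, supports a vesicle-associated source. Include the eluate measurements in the paper so that readers can see why the control is sound. You have no reason to repeat the experiment with harsher lysis or to add a gradient.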